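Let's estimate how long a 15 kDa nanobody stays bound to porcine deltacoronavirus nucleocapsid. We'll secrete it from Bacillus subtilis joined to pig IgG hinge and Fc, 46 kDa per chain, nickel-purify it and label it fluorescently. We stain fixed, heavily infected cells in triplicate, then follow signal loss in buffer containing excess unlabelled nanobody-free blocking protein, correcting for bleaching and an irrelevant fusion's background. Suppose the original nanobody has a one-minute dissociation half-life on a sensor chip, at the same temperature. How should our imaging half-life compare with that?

An IgG hinge and Fc pair up into a disulfide-linked dimer, so our reagent will be a molecule of about 92 kDa carrying two nanobodies. The one-minute half-life describes a single binding site letting go. In heavily infected cells, nucleocapsid is abundant, oligomeric and packed along RNA, and fixation holds it in place. Many fusion molecules will therefore find two epitopes within reach. When one arm releases, the other keeps it nearby, and it will usually rebind before the whole molecule can leave.

We might wonder whether the bulky Fc obstructs binding. It is attached through a flexible hinge at the nanobody's C-terminus, away from the binding loops, so each site will probably behave much as before. The important change the Fc makes is to join two sites together.

Our wash will not counter that. The blocking protein reduces nonspecific sticking but does not occupy nucleocapsid epitopes, so a released arm can reattach, and even a fully released molecule can be recaptured before it diffuses out of the cell. Correcting for bleaching and the irrelevant fusion's background removes neither effect, and triplicates will simply reproduce them.

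We should therefore expect an imaging half-life much longer than one minute, plausibly tens of minutes to hours, although the factor depends on epitope spacing and density. The curve may show a quick early loss of singly bound molecules followed by a long tail. It would describe retention of the bivalent fusion in fixed cells and would overestimate how long the original nanobody stays bound.

To estimate that, we should label the monomeric nanobody and chase with a large excess of unlabelled nanobody to block rebinding, imaging every few seconds with rapid buffer exchange. Diffusion out of the cells may still slow the decay somewhat, so the sensor-chip measurement, made under monovalent conditions, remains our better estimate of the intrinsic half-life.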